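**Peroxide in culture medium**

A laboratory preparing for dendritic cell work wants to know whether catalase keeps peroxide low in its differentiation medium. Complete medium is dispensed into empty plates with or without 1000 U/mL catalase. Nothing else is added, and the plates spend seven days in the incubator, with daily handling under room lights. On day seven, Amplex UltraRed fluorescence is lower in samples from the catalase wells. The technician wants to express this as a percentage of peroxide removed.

A week of catalase treatment needs careful interpretation when monocytes are differentiating in the medium. Living cells can adapt, apparently by making more oxidant, so their internal signal may rise while peroxide outside falls. Attributing a phenotype then requires measurements in both compartments and a test of reversal with an intracellular antioxidant.

These wells contain no cells. Nothing in them can adapt, and there is only one compartment, so the ordinary comparison answers the question.

Pass samples and fresh H₂O₂ standards through the same type of protein-retaining spin filter, since catalase carried into the assay would compete with its peroxidase. Assay them promptly with Amplex UltraRed and peroxidase, subtract the appropriate blanks, and convert fluorescence to concentration. Check recovery of a known peroxide addition to the filtrate, because medium components can interfere. For each batch of medium, calculate:

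Percentage reduction = 100 × (1 − concentration with catalase / concentration without catalase).

Report the mean and spread across batches. The lower concentration can be taken at face value as peroxide removal by catalase.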